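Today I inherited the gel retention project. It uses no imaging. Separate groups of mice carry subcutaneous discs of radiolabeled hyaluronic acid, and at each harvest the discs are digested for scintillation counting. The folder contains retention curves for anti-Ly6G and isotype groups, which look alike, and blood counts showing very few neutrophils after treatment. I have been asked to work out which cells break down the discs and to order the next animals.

My first impulse is to cross off neutrophils and move to macrophages. But that assumes breakdown slows in proportion to neutrophil number. This polymer is cut by oxidants, and a small, constantly replenished population might make all that is needed. I would get these same curves whether neutrophils were irrelevant or essential in small numbers.

I will start by dividing retained radioactivity by the mean from each group's early harvest, then estimating the time to half and any initial plateau. I also need spare discs for cytometry, early and around the control half-life. With intracellular Ly6G in the panel, depleted counts over control counts will tell me what fraction remained locally. Even a few percent would leave the question open. If we add clodronate, I must check disc macrophages too.

So the animal order matters most. I need gp91phox-deficient mice and controls of the same sex and background. Their phagocytes can reach the disc but cannot mount the burst. If that chemistry drives breakdown, the discs should largely remain after the control discs have gone.

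I also need a cohort for irradiation and stem cell transplantation. Since every measurement is terminal, I will spread harvests over several weeks to catch both the stable period and the first losses, counting cells at each. Does loss begin when neutrophils come back? I will put oxidized alginate into irradiated and healthy hosts as well. It hydrolyzes, so unequal loss would warn me of a general irradiation effect.

For now my update will say that circulating neutrophil depletion changed little and their role is undecided. If both new tests point the same way, I can support a key role for functional neutrophils. I still could not exclude macrophages, since neither manipulation is selective and the precedent is thin. Neutrophil-restricted deletion or adding back normal neutrophils would be my check.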